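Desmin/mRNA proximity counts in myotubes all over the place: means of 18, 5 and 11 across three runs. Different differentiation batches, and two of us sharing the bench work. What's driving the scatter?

My best bet is the differentiation batches. Desmin levels, myotube size and often the target mRNA all change with maturation, so counts per myotube can easily vary severalfold. Three runs can't separate batch from operator, but I would consider the causes in this order:

- Maturity and size may differ. Compare fusion index, myotube width and desmin intensity between runs. Standardize passage, seeding density, horse serum lot and harvest day, and count puncta per myotube area, excluding unfused cells.
- Probe delivery or hybridization may vary, especially in thick, mature myotubes. If your probes are fluorescent, check whether the run averaging 5 also had less RNA signal. If so, optimize delivery on myotubes and report puncta relative to RNA signal as well.
- Your handling may differ, particularly in fixation, permeabilization and leftover wash buffer diluting the enzymes. Agree on exact timings, share master mixes and use a humid chamber at 37 °C. The low run wasn't the last, which argues against steady kit decay if you listed them in order.
- Imaging and counting may differ. Take z-stacks through the whole myotube and use one automated spot-counting method.

Start with the images you have. Have one person reanalyze all three runs blind, per unit area. If the means converge, it was mostly size or counting. Check the negative controls too, since high background could explain the 18.

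If the scatter remains, fix coverslips from two batches and have each of you stain duplicates from both on the same day with the same reagents. Counts that follow the batch implicate the cells or live probe delivery, while counts that follow the person implicate handling. If all agree, suspect day-to-day reagent or incubation differences.

Some batch variation will survive all this, so put every condition in every run, never split treatments between operators, and analyze fold changes within runs. A consistent treatment effect on a shifting baseline is still a good result, though you may need five or six differentiations.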